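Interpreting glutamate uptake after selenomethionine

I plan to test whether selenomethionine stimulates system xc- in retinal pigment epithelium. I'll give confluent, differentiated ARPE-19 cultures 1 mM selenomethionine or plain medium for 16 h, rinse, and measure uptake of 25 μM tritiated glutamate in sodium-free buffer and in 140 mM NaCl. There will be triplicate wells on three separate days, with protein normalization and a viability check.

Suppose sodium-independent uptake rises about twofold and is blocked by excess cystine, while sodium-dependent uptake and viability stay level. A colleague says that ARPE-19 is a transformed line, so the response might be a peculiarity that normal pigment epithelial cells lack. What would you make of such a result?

Let's put ourselves inside one of these cells. We are confluent and differentiated when selenomethionine arrives through our amino acid carriers. Over the next few hours we metabolise some into redox-active selenium compounds. The expected response is to stabilise Nrf2 and make more xCT, which imports cystine for glutathione synthesis. Sixteen hours gives us time to put new transporter in the membrane.

Next we are rinsed and placed in uptake buffer. The stimulus is gone, but transporter protein lasts for hours, so we are still induced when measured. Without sodium, our high-affinity glutamate carriers fall silent, while xc- exchanges internal glutamate for label. Could extra internal glutamate be driving faster exchange? That pool is normally millimolar, so doubling uptake this way would require a large shift from a fairly depleted start. It is less likely than induction, and unchanged viability and sodium-dependent uptake argue against general damage.

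Now we can weigh the colleague's objection. ARPE-19 arose spontaneously from human pigment epithelium, without introduced oncogenes, and is contact inhibited, although it does differ from native tissue. For the response to be its own peculiarity, normal cells would have to lack the selenium metabolism, the stress response or the exchanger, or already be maximally induced. These are widely shared pathways, and normal pigment epithelium relies heavily on antioxidant defence. A twofold rise also shows that the line's pathway is not simply stuck on. Different basal expression could readily change the size or dose dependence of the response, but is unlikely to create it.

We would therefore read the result as selective stimulation of system xc-, probably through increased xCT, and expect the same direction in normal cells. Kinetics showing a higher Vmax, together with xCT expression, would test the mechanism. Primary cultures would confirm the extension to normal cells, bearing in mind that 1 mM is far above dietary exposure.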